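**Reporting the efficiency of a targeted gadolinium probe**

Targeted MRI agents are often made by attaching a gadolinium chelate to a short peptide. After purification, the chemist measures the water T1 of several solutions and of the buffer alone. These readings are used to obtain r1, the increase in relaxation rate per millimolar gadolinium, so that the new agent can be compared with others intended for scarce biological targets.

A single r1 is meaningful only after it has been shown to be independent of concentration. Peptide conjugates may gather into assemblies whose slower tumbling enhances relaxation, sometimes by about a factor of two. A straight-line fit over a limited range can hide this change, because its upper points steepen the line without obviously bending it.

Use roughly eight solutions of assayed Gd content, spread from 0.02 to 2.5 mM where solubility permits, and replicate the blank and the dilute end. Convert each T1 to a rate in s⁻¹, subtract the buffer rate, and divide by that solution's millimolar Gd concentration. Inspect these quotients, with their errors, on a logarithmic concentration scale.

Constant quotients justify the conventional fit. Increasing quotients should be published as a curve, whose dilute plateau describes the free molecule. Lacking a plateau, regard the lowest sound value as a likely maximum. Compare agents per molecule, multiplying by their Gd counts, near their expected tissue levels.

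How common this behavior is remains uncertain, and its mechanism is inferred, so examine every compound.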